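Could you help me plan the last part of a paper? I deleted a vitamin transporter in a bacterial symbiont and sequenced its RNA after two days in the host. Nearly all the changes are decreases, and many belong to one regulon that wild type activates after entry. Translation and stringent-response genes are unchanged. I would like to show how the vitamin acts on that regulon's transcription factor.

Such profiles arise when wild type switches genes on and the mutant does not follow. Either one pathway is altered, or the mutant has become generally unresponsive. Both can leave translation and stringent-response transcripts looking normal, since sequencing reports the composition of the RNA pool rather than its renewal.

I would separate these explanations before touching the transcription factor. Fit both strains with an anhydrotetracycline-inducible fluorescent protein and confirm that it works in broth. Give inducer or vehicle to some hosts just after entry, to establish delivery, and to others at two days. Using a second label to find all bacteria, calculate the fraction brighter than the vehicle cutoff in each replicate. Take viable counts alongside.

If the mutant survives but loses its early response while wild type keeps responding, you are looking at quiescence. If it still responds at two days, your regulatory question is worth pursuing. An unresponsive wild type means the assay needs fixing.

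My concern rests on one species in cultured macrophages, so let the test decide. Meanwhile, write only that the regulon's expression is reduced.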